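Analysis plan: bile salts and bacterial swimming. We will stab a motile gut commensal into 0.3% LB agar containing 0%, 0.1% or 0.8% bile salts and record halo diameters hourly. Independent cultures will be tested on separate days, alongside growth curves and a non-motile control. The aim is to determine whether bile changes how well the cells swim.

Halo size alone will not answer this question. Even 0.1% bile salts can soften this agar, which could widen halos without any change in the cells. Neither planned control rules this out. The evidence is qualitative and limited to one bile preparation, so no correction factor will be applied.

The primary outcomes will be motile fraction and speed (path length divided by time), filmed in cells grown and kept in broth with or without bile.

For the plates, we will first compare how far identical beads sink in uninoculated gels over a fixed time at assay temperature. If bile softens them, we will select the bile gel closest in firmness to the control from 3.0, 3.5, 4.0 and 4.5 g agar per litre. Because pore structure may still differ, we will also assay neighbouring concentrations in both media and plot expansion rate against firmness. A shared curve will mean softening could explain the difference.

Finally, washed bile-grown and untreated cells will be compared early on bile-free plates. A null result will be inconclusive, since a response may fade after washing.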